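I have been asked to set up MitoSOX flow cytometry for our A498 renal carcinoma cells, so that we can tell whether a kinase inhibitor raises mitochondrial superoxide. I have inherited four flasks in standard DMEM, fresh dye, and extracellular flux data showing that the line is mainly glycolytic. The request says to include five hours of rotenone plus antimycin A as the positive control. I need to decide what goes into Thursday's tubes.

What will these cells do when I block respiration? They will carry on using glucose, which probably covers both their ATP and their antioxidant needs. My control could look flat at any reasonable dose, and I would wrongly blame the dye. Starvation alone is unlikely to help either. I need the inhibitors and glucose withdrawal at the same time.

I will make glucose-free DMEM with the usual glutamine and cystine. The serum should be dialyzed, since 10% ordinary serum brings back roughly 0.5 mM glucose. After two warm PBS rinses, the cells get that medium with 0.5 µM rotenone and antimycin A at 1, 10 or 100 µM. I will sample at four and six hours, stain for 30 minutes with 5 µM MitoSOX in glucose-free buffer, wash, and run immediately.

Reports are inconsistent, so Thursday must include vehicle and inhibitors both with and without glucose. I also need a viability dye, because high SLC7A11 can make starvation lethal, and death would not prove superoxide production. I will adopt the mildest, shortest treatment that clearly moves the live-cell median.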